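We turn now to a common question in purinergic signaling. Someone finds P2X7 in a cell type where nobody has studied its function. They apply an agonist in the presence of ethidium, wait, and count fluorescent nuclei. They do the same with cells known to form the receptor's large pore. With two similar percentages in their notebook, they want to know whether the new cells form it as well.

Ethidium is small enough to enter cells that never open the canonical pore. Equal percentages can therefore conceal quite different permeabilities. To tell them apart, run ethidium and the larger TO-PRO-3 in parallel on both cell types, using vehicle, agonist, and agonist with a selective antagonist. Image every few seconds for at least twenty minutes and compare when uptake begins, since late cells can catch up. You have evidence for the pore when both dyes enter and the antagonist inhibits them. When TO-PRO-3 enters only the control, claim ethidium permeability alone.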